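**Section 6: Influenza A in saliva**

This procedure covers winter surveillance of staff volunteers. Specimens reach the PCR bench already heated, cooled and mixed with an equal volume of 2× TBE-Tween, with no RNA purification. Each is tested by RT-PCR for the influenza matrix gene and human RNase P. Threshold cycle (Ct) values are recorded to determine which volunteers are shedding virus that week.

1. Rest tubes upright for at least five minutes, because suspended particulates can raise Ct values and cause false negatives.
2. Transfer 5 µL of supernatant into 15 µL of master mix. Never remix first, since that lifts the sediment.
3. Follow up doubtful negatives by extraction or swab, because even settled specimens can lose viral signal while RNase P amplifies normally.
4. Before adopting this routine, compare individual salivas spiked with inactivated influenza, both mixed and settled. The evidence comes from SARS-CoV-2 and varies between laboratories.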